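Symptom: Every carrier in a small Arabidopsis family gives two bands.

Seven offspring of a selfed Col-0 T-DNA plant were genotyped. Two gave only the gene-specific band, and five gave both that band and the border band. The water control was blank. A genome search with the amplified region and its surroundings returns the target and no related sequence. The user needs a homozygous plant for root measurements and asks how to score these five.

Diagnosis: The five plants are hemizygous, and the family is probably just too small.

Two-band calls can mislead in polyploids or duplicated regions. There, a related copy may amplify once both target alleles are interrupted, so a homozygote appears to retain an intact allele. Here the genome search found no related sequence. Nothing is available to supply a substitute band, and sequencing each plant's product is unnecessary.

One third of carriers from a selfed hemizygote should be homozygous. The chance of missing them among five is (2/3)^5, about 13%, which is unremarkable.

Action: Record the two single-band plants as wild type and the others as hemizygous. Sow about sixteen more seeds from the same packet and run the same two reactions, with Col-0 DNA and water as controls. Expect roughly four plants with only the border band, and keep those for seed. Consider lethality or an abnormal insertion only if homozygotes are still missing after a dozen or more carriers, when chance falls below 1%.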